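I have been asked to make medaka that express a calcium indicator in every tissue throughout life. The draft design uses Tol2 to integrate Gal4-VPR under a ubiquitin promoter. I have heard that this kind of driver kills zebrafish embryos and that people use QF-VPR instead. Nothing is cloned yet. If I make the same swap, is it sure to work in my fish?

In medaka it is a reasonable expectation, short of a guarantee. In zebrafish, with the ubiquitin B promoter and Tol2, just 15 pg of Gal4-VPR plasmid kills essentially every embryo. Most tolerate QF-VPR, although high doses do some harm and stable lines can be too weak.

I'll inject matched drivers at 15 pg and my working dose, with transposase and reporters, adding a frameshifted driver to reveal injection damage. I'll follow health and signal through day five and on to hatching, and raise the QF-VPR fish if both hold up.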